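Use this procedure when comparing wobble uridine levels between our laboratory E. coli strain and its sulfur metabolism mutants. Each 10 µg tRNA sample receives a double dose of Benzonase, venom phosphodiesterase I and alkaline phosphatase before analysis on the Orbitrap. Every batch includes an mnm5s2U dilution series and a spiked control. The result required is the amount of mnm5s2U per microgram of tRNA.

Always count the unidentified product 154 Da heavier than mnm5s2U, which extensive digestion can release.

1. Extract protonated ions 304.096, 458.1 (±0.2) and 610.121 throughout the run, because nucleoside, product and dinucleotide may separate.
2. Require matching isotopes, base fragments and a clean enzyme-only blank, as the product remains poorly documented.
3. Add all three areas, each divided by its own response factor, because free nucleoside can undercount despite minimal dinucleotide and excellent spike recovery.
4. If substantial extra forms lack calibration, report free nucleoside as a minimum, since no established correction exists.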